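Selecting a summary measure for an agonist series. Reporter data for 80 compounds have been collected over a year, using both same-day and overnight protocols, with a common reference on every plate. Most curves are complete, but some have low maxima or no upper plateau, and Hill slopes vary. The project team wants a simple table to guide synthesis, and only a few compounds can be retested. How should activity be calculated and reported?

I would rank within each protocol by potency relative to the same-plate reference, with maximum response alongside it. Keep the two measures separate, because a combined score such as area under the curve hides whether a structural change affected potency or efficacy.

1. Normalize each plate to vehicle as 0% and the reference maximum as 100%. Plot reference pEC50 by date and protocol, and review plates more than about threefold from their protocol's median.

2. Refit everything with a four-parameter logistic model, fixing the bottom at zero where appropriate and letting the top and slope vary. Exclude concentrations showing toxicity or precipitation, and flag slopes outside roughly 0.5 to 2.

3. For complete curves, subtract the reference pEC50 from the compound pEC50. Average these differences across independent experiments with the same read time, then convert to fold potency, so that +1 means ten times more potent. Where slopes or maxima differ, this compares midpoints only.

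4. For low but clear plateaus, report the EC50 at half the compound's own maximum and label it a partial agonist in this assay.

5. Without a plateau, report the observed response, such as "40% at 10 micromolar, still rising", because an extrapolated EC50 is unreliable. If these compounds need ranking, use the interpolated concentration giving 20% of the reference maximum, provided that is well above noise.

6. Keep same-day and overnight results separate. A slow agonist can keep gaining apparent potency after a fast one has settled, even when both give complete curves. The reference cannot correct for compound-specific onset, stability or uptake, so agreement between protocols for a few compounds may not hold for the rest.

Give the team columns for compound, protocol and read time, EC50, relative potency with its range, percent maximum, number of experiments and a short comment. Note that gaps measured at one time could be very different at another. Group by chemical series, and treat differences below about threefold as ties unless your replicates support finer distinctions.

Spend the retests on results that would change what gets made next, especially promising incomplete curves and key analogues compared only across protocols. Run those side by side under the protocol you intend to keep, adding full curves at the other time for the leads. If their relative potency reproducibly changes, report both values with their times.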